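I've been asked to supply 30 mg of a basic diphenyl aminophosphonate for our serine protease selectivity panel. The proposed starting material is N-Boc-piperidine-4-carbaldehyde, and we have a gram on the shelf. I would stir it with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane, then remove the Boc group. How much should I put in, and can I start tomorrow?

A hasty verdict would reject this route on seeing Boc and a Lewis acid together, and would cost me days of needless redesign. The aldehydes that condense badly are the open-chain lysine and ornithine precursors with two Boc groups on one nitrogen. The lysine one gives no more than 5%, and if that were my target I would use 5-azidopentanal and reduce it afterwards.

My aldehyde is an N-Boc piperidine, and I'm making the diphenyl ester. That combination is workable, at roughly 30–50%, so the protecting group stays.

I'll size the reaction from the lower figure. One millimole of aldehyde is about 213 mg and should give around 0.3 mmol of protected phosphonate. That is well over 100 mg, which leaves room for losses in deprotection and purification.

Tomorrow I'll combine that millimole with the carbamate, phosphite and catalytic copper triflate in dichloromethane and stir for 16 hours at room temperature. Then I'll isolate the product, take off the Boc with acid as usual, and purify the amine for the panel.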